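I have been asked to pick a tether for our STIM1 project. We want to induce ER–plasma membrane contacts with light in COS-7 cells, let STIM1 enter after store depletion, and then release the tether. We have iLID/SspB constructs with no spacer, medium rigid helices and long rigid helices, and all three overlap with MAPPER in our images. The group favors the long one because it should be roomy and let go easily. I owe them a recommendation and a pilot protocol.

The usual reasoning says that a longer tether dilutes its binding partners and so releases sooner, but that gets contact lifetimes backwards. I should expect our long construct to assemble contacts faster, spread them into larger islands, lose them more slowly and leave more behind. Greater reach might recruit more tethers, though that mechanism is not established.

So I face a trade-off. Short tethers reverse best, but narrow gaps largely keep STIM1 out. MAPPER labels narrow and wide contacts alike, so our images cannot settle access.

I will first estimate each gap from the dimerizer plus the helices on both sides, at 0.15 nm per residue. I will hold illumination constant, since stronger light adds contacts and hastens both their appearance and their loss. Expression must match too, or a highly expressed short tether could look like a long one.

I will time the tethers with stores full, because depletion promotes contacts by itself. To avoid counting ER structures, I will make masks from the plasma membrane partner with a top-hat filter and Otsu threshold, omitting intracellular puncta already present. I will save area fraction, mean size and density.

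I will fit area growth from baseline A₀ as A(t) = A₀ + ΔA(1 − exp(−k_on·t)), and release as A(t) = P + (A_peak − P)exp(−k_off·t). The plateau P has to float. My comparison will use the half-times, ln2/k, and the fraction remaining, (P − A₀)/(A_peak − A₀).

Recovery needs non-activating light and probably tens of minutes, extended until the plateau holds steady. I will not pulse again before baseline returns, or call leftover contacts permanent.

Finally, I will image STIM1 itself with each construct after depletion. I will recommend the shortest tether that admits it. If only the long one does, we must plan for slower, less complete release.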